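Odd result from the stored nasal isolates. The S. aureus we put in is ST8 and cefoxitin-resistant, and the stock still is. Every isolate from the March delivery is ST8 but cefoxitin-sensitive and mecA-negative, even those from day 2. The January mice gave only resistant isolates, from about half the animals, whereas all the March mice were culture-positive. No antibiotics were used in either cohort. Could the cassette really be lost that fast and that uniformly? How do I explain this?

Most likely the March mice arrived carrying their own methicillin-sensitive ST8, which excluded your strain. MLST reads only seven conserved genes, so a resident can match your stock. SCCmec can excise, but uniform loss by day 2 is implausible, and resident carriage also explains why every mouse was positive.

1. Culture any pre-inoculation samples or uninoculated March mice, and request the supplier's health report. Positives would support resident carriage.
2. Test any saved March inoculum for mecA, since a mix-up or a sensitive subcultured colony is the next likeliest cause.
3. Sequence the stock and a few isolates from each cohort. A separate lineage will usually differ by dozens to hundreds of SNPs, whereas a cassette-loss derivative will be nearly identical. Spa typing is quicker, and a different type points to another strain, but a match is inconclusive.

Analyze March separately, as ST8 carriage of unconfirmed origin. Next time, screen every shipment's noses and feces on arrival, exclude carrier cages, house sham controls separately, and plate samples with and without cefoxitin.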